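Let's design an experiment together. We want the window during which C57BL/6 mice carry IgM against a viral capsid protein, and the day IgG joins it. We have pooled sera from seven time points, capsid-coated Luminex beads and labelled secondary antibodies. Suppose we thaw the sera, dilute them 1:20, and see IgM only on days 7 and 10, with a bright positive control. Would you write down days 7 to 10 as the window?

I wouldn't, because nobody heated that serum. It contains active complement, and in mouse bead assays like this one, complement suppresses the signal. At 1:20, expect both IgM and IgG to read roughly two- to tenfold low. Now picture the response as a hill and lower the whole thing. The summit still clears your cutoff, but both slopes sink beneath it. The response seems to begin later and finish sooner than it does. Your bright control is suppressed as well. It simply has enough signal to remain positive.

Some of you want to dilute the interference away. For abundant IgG you can, and unheated serum at 1:80 to 1:160 reads about as high as heated serum at 1:20 to 1:40. But dilution barely helps IgM, even at its peak, and it weakens early IgG further. A serum can be negative all the way from 1:20 to 1:160 and still contain IgM.

So here is the procedure. First, and this matters most, heat each serum once at 56°C for 30 minutes, which inactivates complement. Second, keep the dilution low, and 1:20 works. Third, give your negative sera that same heating and that same dilution. Fourth, use them to set one cutoff for IgM and another for IgG. Please don't borrow the numbers from an unheated run. Heating raises the cutoffs, and the old ones could hand you false positives.

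Fifth, check it at your own bench, because results differ from lab to lab. Take known negatives and bleeds you expect to be weak, say days 4 and 21. Put them on a single plate, heated at 1:20 and unheated at your customary dilution. Ask which preparation puts the weak sera more clearly above their own negatives. If it is the heated one, your routine has been costing you sensitivity.

Then run all seven time points heated, and write down the window you get from those.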